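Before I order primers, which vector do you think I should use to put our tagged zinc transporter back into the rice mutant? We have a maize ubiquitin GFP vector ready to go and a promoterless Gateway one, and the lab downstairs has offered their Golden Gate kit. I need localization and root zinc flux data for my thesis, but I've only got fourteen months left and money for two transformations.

I'd use the promoterless Gateway vector with the gene's own promoter. Root zinc flux depends on which cells express the transporter, and the ubiquitin promoter could give you misleading uptake even in plants that look rescued.

Amplify 2 to 3 kb upstream of the start codon plus the genomic coding region. For a C-terminal fusion, omit the stop codon and check the frame across the att site. Before ordering, confirm that the vector supplies a tag and terminator, and that your mutant isn't already resistant to its selection, as many T-DNA and CRISPR lines are to hygromycin.

Spend the second transformation on ubiquitin GFP, in parallel, as insurance against a native signal too faint to image. I'd change that plan in these cases:

- If related transporters tolerate tags poorly, make the second construct native and untagged to protect your flux data.
- If you need an internal tag or another marker, use Golden Gate, provided the kit has rice-suitable parts and your gene has few internal BsaI or BpiI sites.
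- If native cloning is still stuck after six weeks, consider having the troublesome fragment synthesized.

Allow one to two months for cloning, three to five for transformation and about four for T1 seed. That leaves as little as three months for measurements and writing, so plan on genotyped T1 plants. Request 10 to 15 independent events per construct and keep three with low copy number, comparing them with wild type and their transgene-free siblings.

Before paying for transformation, spend two or three weeks comparing tagged and untagged cDNA in yeast, using zrt1 zrt2 for an importer or zrc1 cot1 for an exporter or vacuolar transporter. Rice protoplasts and T0 roots will give you early localization data, and anti-GFP immunostaining can recover a weak signal.

Check today that you have a few hundred good mutant seeds for callus, since bulking would cost you a generation.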